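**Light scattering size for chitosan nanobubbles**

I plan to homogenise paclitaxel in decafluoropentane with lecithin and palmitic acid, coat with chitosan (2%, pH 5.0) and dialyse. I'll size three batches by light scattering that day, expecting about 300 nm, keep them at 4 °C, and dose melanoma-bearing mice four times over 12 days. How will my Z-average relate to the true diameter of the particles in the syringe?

Dynamic light scattering measures how quickly particles diffuse and converts that into the diameter of an equivalent sphere. This hydrodynamic diameter includes the swollen chitosan coat and the water moving with it. The Z-average is also weighted by scattered intensity, which rises steeply with size, so the larger particles count disproportionately.

You are measuring on day one and injecting for 12 days, so could storage change the size enough to matter? That would require substantial aggregation or droplet growth. Decafluoropentane boils at about 55 °C, so the cores are really liquid droplets at 4 °C and will not dissolve away as quickly as gas bubbles. The lipid and polymer coat hinders coalescence, cold slows ripening, and protonated chitosan keeps particles apart while the suspension stays mildly acidic. Paclitaxel's poor water solubility also limits its loss into the small storage volume. In sealed vials I would expect modest drift at most, which a repeat reading on the last dosing day would confirm.

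Your Z-average should therefore be a fair description of what you inject, but somewhat larger than the typical particle's physical diameter. With a polydispersity index around 0.1 or below, the number-average diameter might be roughly 10–25% smaller, and with a broad distribution the gap can be considerably greater. Measure a diluted sample in your injection vehicle, and report about 300 nm as the intensity-weighted hydrodynamic diameter, with the polydispersity index and the spread across batches.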